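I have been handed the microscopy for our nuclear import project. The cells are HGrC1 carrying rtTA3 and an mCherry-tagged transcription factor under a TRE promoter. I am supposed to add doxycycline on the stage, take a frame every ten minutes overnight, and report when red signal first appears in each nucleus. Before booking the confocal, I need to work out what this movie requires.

I should move the fusion to a cumate switch if I want to film its first appearance. HGrC1 still makes tTA from its Tet-Off immortalization, and tTA activates TRE without doxycycline, so my opening frame should already be red. The drug would hand the promoter to rtTA3, probably with little brightening. That last part is an inference, so I will first image untreated, treated and parental wells at identical exposure and compare raw intensities. Unless untreated signal is a small fraction of treated signal, I have no onset to time.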